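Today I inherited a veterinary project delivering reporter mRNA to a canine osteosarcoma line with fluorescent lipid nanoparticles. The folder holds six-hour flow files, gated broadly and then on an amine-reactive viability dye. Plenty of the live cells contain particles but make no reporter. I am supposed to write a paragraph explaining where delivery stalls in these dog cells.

Before blaming endosomes, I need to know whether those cells are healthy. Particle-damaged cells can retain cargo, express almost nothing and pass an amine-reactive dye. That dye failure is known only for eFluor 450 in HeLa, so I'll check ours directly.

I'll back-gate the silent, particle-positive cells onto scatter beside untreated controls, then stain freshly treated, unfixed cells with propidium iodide and Annexin V in calcium-containing buffer. Those with reduced forward scatter and positive staining get reported separately as damaged. Only unstained cells in the main cloud belong in my discussion of delay or escape.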